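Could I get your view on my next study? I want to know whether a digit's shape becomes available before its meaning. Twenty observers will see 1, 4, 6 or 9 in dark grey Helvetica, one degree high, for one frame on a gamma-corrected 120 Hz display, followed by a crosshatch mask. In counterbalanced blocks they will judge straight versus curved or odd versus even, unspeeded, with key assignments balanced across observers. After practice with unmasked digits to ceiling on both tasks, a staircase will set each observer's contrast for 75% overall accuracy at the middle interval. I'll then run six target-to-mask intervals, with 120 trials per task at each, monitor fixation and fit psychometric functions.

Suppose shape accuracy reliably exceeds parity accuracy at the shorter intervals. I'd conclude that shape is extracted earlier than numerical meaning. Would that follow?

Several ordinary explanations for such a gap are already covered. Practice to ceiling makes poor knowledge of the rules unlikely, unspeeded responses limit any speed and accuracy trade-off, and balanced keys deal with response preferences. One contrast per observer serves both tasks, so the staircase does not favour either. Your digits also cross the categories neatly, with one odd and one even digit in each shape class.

But does the mask hide all four equally? A crosshatch may conceal the straight 1 and 4 best. Observers could then answer "straight" whenever they see nothing, gaining on shape but not parity. Your conclusion would not yet follow.

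Match detection first. Run a present/absent pilot with half the trials blank, interleaving all digits across the six intervals and jittering the mask's position. Calculate each observer's d′ per digit, and compare at intervals away from floor and ceiling. Adjust each digit's contrast and retest until detection is similar. Then use those settings in both tasks, retaining a detection block to confirm the match. This should remove the guessing advantage, though the tasks may still need different visual features.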